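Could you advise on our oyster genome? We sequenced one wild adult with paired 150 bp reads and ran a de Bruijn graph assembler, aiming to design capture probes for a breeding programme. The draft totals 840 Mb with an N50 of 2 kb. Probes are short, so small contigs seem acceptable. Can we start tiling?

Hold off, because you may be tiling alleles separately. A shattered heterozygous assembly can gain half again in redundant fragments while losing real sequence.

Estimate haploid size and heterozygosity from the raw reads' k-mer spectrum. Map the reads back, remove duplicates, call variants, and divide SNPs by sequence length. Expected depth is mapped bases divided by haploid size. Excess length with low depth and heterozygosity indicates separated alleles, while unusually high values at a target suggest collapsed copies.

Reassemble with neighbouring k-mer settings, since one increment can matter, and tile a contiguous draft matching those estimates.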